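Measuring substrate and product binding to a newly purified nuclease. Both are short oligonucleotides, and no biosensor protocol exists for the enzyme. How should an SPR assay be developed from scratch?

I would capture biotinylated oligos on a streptavidin chip and inject the nuclease under conditions that prevent cleavage. The protein gives the larger signal and avoids coupling damage.

1. Check that the enzyme is active and runs as one peak by size exclusion.
2. Start at 25°C in 20 mM HEPES pH 7.5, 150 mM NaCl and 0.05% Tween 20. For a magnesium-dependent enzyme, try 2 mM calcium, or 1 mM EDTA, although removing metal can change affinity. Confirm on a gel that the substrate survives. Otherwise, use an inactive mutant or resistant oligo.
3. Order substrate and products with biotin on a spacer, matching the terminal phosphates left by cleavage.
4. Capture 20 to 50 RU on separate channels, leaving one as a reference, and block with biotin.
5. Scout 1 nM to 1 µM enzyme at 50 µL/min, with two minutes of association and five of dissociation. Raise the salt if the reference binds.
6. Regenerate if necessary with 1 M NaCl for 30 seconds.
7. Run 0.1 to 10 times KD in triplicate, subtracting reference and blanks. Fit kinetics, or plateaus if exchange is fast.

If product binding is weak or tethering interferes, compete with free oligo premixed with enzyme. Repeat one enzyme concentration throughout, since a falling response warns that your substrate may be being digested.

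If you immobilise the enzyme instead and it is activated by oligomerising on its substrate, a dense surface can allow cleavage, making binding look weaker. In that case, lower the density until KD plateaus and compare with a resistant oligo.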